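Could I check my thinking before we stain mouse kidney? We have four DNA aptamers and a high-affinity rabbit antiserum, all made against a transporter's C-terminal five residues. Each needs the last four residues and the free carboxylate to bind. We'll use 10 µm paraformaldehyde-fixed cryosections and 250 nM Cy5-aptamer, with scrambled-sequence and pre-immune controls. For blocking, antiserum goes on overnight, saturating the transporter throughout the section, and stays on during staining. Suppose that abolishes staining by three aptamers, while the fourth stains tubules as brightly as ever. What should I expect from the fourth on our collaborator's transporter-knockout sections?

The forecast depends on whether the fourth aptamer could still be sitting on the transporter while the antiserum is there. With a large antigen, it might simply use a neighbouring site. Here, both reagents need the same four residues and terminal carboxylate, and an antibody gripping that tiny segment leaves no realistic room for a folded DNA molecule to recognise it too.

An aptamer might instead reach sites that IgG misses, or win the competition for them. However, you specify saturation throughout the section, which removes the penetration explanation, and the high-affinity antiserum stays on to refill vacated sites. An exceptionally tight aptamer at 250 nM could capture some, but completely undiminished staining would be surprising. Provided your images are not clipped, unchanged brightness suggests that the transporter contributed little to begin with.

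Tubular staining is also easy to obtain without that epitope. Kidney autofluorescence is relatively weak in the Cy5 channel, and your scrambled control should reveal it, along with general stickiness of the dye or DNA. Scrambling destroys the fold, though, so a clean control would leave open binding by this particular structure to another tubular component. Needing the terminus to bind the peptide does not prevent an aptamer from recognising something unrelated in fixed tissue. Another protein with an identical ending is a less likely culprit, since the antiserum should block that as well.

Serum nucleases could conceivably erase the other three signals while sparing a more resistant fourth aptamer. Your pre-immune control addresses that, and it would still not explain how the fourth could bind an occupied terminus.

I would therefore expect the fourth aptamer to stain the knockout tubules with much the same pattern and brightness as wild type, because its signal is predominantly off-target. I am quite confident of that, although these observations cannot identify what it binds. I would leave it out as a reporter of the transporter.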